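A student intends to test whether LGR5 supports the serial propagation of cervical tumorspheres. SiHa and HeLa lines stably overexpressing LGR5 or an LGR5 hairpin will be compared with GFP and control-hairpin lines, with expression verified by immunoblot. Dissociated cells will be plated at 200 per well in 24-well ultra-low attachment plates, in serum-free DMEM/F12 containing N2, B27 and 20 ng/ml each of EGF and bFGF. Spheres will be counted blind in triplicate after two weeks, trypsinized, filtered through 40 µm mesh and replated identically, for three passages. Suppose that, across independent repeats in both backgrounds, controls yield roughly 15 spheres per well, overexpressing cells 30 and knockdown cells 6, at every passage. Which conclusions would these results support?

Let's first turn the counts into efficiencies. From 200 cells, we get 7.5% for controls, 15% with overexpression and 3% with knockdown. Raising LGR5 doubles sphere formation and lowering it cuts formation by 60%, each against its own control and in two backgrounds. Those opposing effects make a hairpin off-target effect an unlikely explanation for the whole pattern.

Could we be counting clumps? Floating cells can aggregate, and LGR5 could alter adhesion. But 200 cells in roughly 0.5–1 ml is only 0.2–0.4 cells per microlitre, or about one per square millimetre of well floor. That is sparse, and dissociation and filtering reduce carried-over clusters. To explain a fivefold range, aggregation would have to dominate sphere formation at every passage. Even with all 200 cells collected into 30 clumps, we would have only about seven cells in each, so substantial spheres would still require growth. Occasional mergers are likely, but they shouldn't overturn the ranking. We would need single-cell wells only to claim that every sphere is clonal.

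Next, we should ask how much of this is specifically self-renewal. Better survival in suspension or faster division could bring more spheres above the counting threshold, and either could contribute appreciably. Both would still be ways of supporting propagation, so they limit the mechanistic claim without undermining the answer. Since we reset to 200 cells each time, the steady counts show that sphere-forming cells are regenerated and the difference persists, with no sign of progressive enrichment or exhaustion.

We can conclude that LGR5 promotes sphere formation and supports serial propagation in both SiHa and HeLa over three passages, consistent with enhanced self-renewal in vitro. Knockdown impairs this capacity without abolishing it. A claim about tumour initiation would need separate evidence, such as limiting-dilution transplantation.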